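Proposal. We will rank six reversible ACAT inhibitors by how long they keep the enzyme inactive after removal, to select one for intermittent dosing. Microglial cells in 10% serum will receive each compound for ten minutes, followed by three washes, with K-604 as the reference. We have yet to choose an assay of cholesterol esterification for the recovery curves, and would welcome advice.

Review. The ranking will infer the state of an enzyme from its output, after a treatment that could change that output by a second route. Whenever this happens, the two effects are multiplied in the reading. Yeast given mating pheromone, for example, can accumulate more fluorescent reporter even from promoters that it doesn't regulate, so brightness overstates gene induction.

Here the extra multiplier is cholesterol, which builds up around ACAT within five minutes of inhibition. Even your brief exposure is long enough. An oleate pulse in intact cells would overshoot vehicle as the drug leaves, and a compound that still blocks much of the enzyme could be discarded as short-acting.

Please specify an assay of lysates in mixed micelles, where excess cholesterol removes that difference. Lyse each well in 75 µL of buffer containing 2.5% CHAPS and 1 M KCl. Mix 10 µL with 100 µL of phosphatidylcholine-taurocholate micelles carrying 1.8 mM cholesterol, then give about 10 nmol of labelled oleoyl-CoA for ten minutes at 37°C. Express activity per milligram against time-matched vehicle. Prior K-604 inhibition remains detectable despite the detergent and dilution, but the others might dissociate, so rank each only after confirming dose-dependent inhibition in cells harvested without washout.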